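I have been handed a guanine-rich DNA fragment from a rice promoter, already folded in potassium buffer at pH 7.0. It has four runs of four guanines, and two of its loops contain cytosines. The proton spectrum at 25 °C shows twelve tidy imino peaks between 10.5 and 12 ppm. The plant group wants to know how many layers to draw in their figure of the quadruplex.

The natural first move is to divide twelve by four and draw three layers. But those cytosines bother me. If they pair on top of an outer quartet, their pKa rises, and switching between protonated and neutral pairs can broaden all four neighboring iminos into the baseline. Four layers would then give exactly my spectrum. Chilling would not settle it, since loop motion can persist even below 0 °C.

So I will vary the pH of this same folded sample, recording at 25 °C near 4.5, 5.0, 5.8, 6.5, 7.2, 8.3 and 9.4. The points below 6 matter most. I must not reanneal, which could change the conformer mixture.

Where the imino intensity is fullest, I will divide one conformer's total Hoogsteen area by four times its average resolved one-proton area, then confirm each layer through cyclic H1–H8 NOEs.

The evidence for this effect is narrow, and three may still be right. An extra layer in acid only belongs in their figure if the aromatic fingerprint and conformer ratios survive the titration.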